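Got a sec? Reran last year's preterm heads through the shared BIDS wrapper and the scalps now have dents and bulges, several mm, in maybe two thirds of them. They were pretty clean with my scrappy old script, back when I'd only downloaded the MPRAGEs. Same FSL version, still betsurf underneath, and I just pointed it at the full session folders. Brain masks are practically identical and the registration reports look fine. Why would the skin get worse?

My bet is that the wrapper found the T2s in the session folders and is now giving betsurf both images, where your old script used only the T1. In neonates, adding a T2 can throw the outer scalp off by several millimetres in patches. The reason isn't certain, but scalp contrast tends to be poorer on T2, so even a well aligned image may pull the fit away from an edge that the T1 shows clearly. The brain mask still comes from the T1, which would explain why it hasn't changed.

Take two or three bad heads and try this:

1. Look in the logs for bet with -A2, or a betsurf call with two images.
2. Rerun the wrapper on a copy of each session containing only the original MPRAGE. If the dents vanish, add back just the T2 to confirm.
3. If they persist, compare the T1 actually reaching betsurf with last year's. The wrapper may be resampling, rescaling or defacing it. Also check that it picks the same run from the full folder.

If the T2 is responsible, force T1-only processing for the whole cohort, using an input filter, bet -A or betsurf --t1only. Include the heads that look fine so that the method is consistent, and save the setting in your config. If the wrapper won't allow it, your old script is a perfectly good way to make the scalps. Should the odd bad patch remain, try an Otsu threshold on the T1 and fill the mask in all three planes, which tends to give smaller worst-case errors.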